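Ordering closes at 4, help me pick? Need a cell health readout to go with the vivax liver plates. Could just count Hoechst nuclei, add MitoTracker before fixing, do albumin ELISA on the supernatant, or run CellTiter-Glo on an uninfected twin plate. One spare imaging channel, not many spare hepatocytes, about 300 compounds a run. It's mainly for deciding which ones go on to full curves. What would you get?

Go with Hoechst nuclear counts, so there's nothing to order if you have the dye. They cost no extra hepatocytes or channels and report on the very wells you score for parasites, which is enough for triaging 300 compounds.

Stain at about 1 to 2 µg/mL with your secondary antibodies, and normalize to vehicle wells on each plate. Export nuclear area and intensity too, so you can exclude small, bright, dying nuclei. I'd start by flagging anything below about 80% of vehicle, adjusting for your control scatter, and look at the images for every hit.

Retest flagged compounds even if their hypnozoite counts haven't fallen. Sick hepatocytes may fail to clear damaged parasites, so a selective compound can look inactive at a toxic dose. If cells are too scarce for full curves, try tenfold and hundredfold dilutions first. Expect most to prove nonselective, and keep those that inhibit without nuclei loss.

Counts can miss cells that are sick but still attached. If that proves common, add a fixable MitoTracker such as Deep Red, if it suits your spare channel, at around 100 to 200 nM for 30 minutes before fixing. Albumin is the better follow-up for hepatocyte function, but it's too much ELISA for the primary screen. CellTiter-Glo makes sense for a shortlist, whereas twin plates now would double your cell use.

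Freeze the supernatant from the last medium change under treatment at minus 80 °C. You can then run albumin on just the hits without repeating anything.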